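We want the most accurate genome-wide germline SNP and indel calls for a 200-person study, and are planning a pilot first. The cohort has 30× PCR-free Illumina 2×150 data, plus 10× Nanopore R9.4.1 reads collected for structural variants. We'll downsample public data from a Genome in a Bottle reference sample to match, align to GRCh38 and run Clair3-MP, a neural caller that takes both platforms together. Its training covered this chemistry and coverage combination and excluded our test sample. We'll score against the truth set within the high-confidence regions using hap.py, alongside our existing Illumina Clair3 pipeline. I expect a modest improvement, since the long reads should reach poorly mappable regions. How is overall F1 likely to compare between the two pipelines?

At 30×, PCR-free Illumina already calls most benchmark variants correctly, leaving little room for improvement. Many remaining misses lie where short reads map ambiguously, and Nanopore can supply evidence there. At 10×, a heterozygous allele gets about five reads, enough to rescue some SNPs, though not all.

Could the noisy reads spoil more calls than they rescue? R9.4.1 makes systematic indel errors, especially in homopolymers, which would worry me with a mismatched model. Yours is matched, but that does not guarantee it preserves every call Illumina would get right alone. The long reads can help in a small part of the genome, while their errors reach the caller everywhere. Even a slight loss of accuracy at millions of easy sites could outweigh the rescued SNPs.

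Which effect wins can't be calculated from your design, and has had to be measured experimentally. Adding about 10× R9.4.1 to 30× Illumina tends to make the calls worse, with errors rising as much as severalfold and indels suffering most, even after training on that mixture. Conflicting alleles in homopolymers and short repeats may blur the clean evidence, though that cause is uncertain. The evidence is thin and labs report mixed results, so it needs checking on your data.

I therefore expect Clair3-MP to have lower overall F1 than your existing pipeline. Run the pilot, and compare one minus F1 between the pipelines separately for SNPs and indels, since similar-looking scores can hide a large change in errors. Keep Illumina-only calling for the 200 participants unless the joint caller clearly reduces those errors.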